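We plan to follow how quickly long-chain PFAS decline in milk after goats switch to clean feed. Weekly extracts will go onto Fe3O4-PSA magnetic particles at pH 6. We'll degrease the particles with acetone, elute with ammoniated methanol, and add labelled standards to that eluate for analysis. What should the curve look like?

Your curve depends on everything surviving a cleanup. When preparation removes the portion richest in target, handling losses pass for biology. Crab physiologists face this when a hormone-rich scrap of an organ tears away in dissection, making the animal seem to have released its store.

Here the rich portion is the acetone. Expect low values throughout, perhaps dropping below detection while the goats are still excreting PFAS.

These amine-coated particles don't reliably hold long-chain PFAS through organic solvent as weak anion-exchange cartridges do. Acetone alone elutes them, so your basic eluate probably contains just the tail end. Add the standards to the milk, and freeze and filter out fat before loading. Elute with 30 seconds of sonication in 2 mL of acetone, and send that for analysis in fluoropolymer-free containers.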